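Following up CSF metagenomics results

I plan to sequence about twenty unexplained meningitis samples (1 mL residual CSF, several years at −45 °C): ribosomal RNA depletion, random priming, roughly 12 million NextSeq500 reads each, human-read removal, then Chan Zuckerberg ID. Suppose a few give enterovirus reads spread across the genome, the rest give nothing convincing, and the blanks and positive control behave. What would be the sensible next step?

What this readout counts is library fragments that resemble enterovirus, so I first ask whether I could get them from an uninfected sample. Index misassignment or carryover from a strong sample could supply some, while a contaminating amplicon would pile up in one region. Reads spread across the genome, with clean blanks, fit real viral RNA much better. Cross-contamination would remain plausible mainly if a weak positive were virtually identical to a strong neighbour or the positive control, which I can check in the existing data.

Next I wonder what could hide the signal. CSF often contains little virus, inflammatory cells contribute human RNA that ribosomal depletion leaves behind, and years at −45 °C may have cost some RNA, especially with thawing. Removing human reads afterwards does not recover that sequencing capacity. To undermine the positives, though, these losses would have to leave too little sequence to recognise, and the distributed reads show that enough survived. They could still leave gaps in the genomes or conceal low-level infections in the other samples. A freshly prepared positive control would not reveal storage damage.

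I would therefore treat the few positives as probable enterovirus meningitis and confirm them with a pan-enterovirus RT-qPCR targeting the 5′ untranslated region, ideally on a fresh extraction of any remaining CSF. Alongside that, I would map the deduplicated reads, build consensus sequences where depth allows, and type them from VP1, filling gaps by targeted amplification. Phylogenetic comparison, together with collection dates and clinical records, would show whether the cases might be related. Running the same PCR on the other samples is a cheap way to find weaker infections, and I would report any that stay negative as having no pathogen detected, without claiming that infection is excluded.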